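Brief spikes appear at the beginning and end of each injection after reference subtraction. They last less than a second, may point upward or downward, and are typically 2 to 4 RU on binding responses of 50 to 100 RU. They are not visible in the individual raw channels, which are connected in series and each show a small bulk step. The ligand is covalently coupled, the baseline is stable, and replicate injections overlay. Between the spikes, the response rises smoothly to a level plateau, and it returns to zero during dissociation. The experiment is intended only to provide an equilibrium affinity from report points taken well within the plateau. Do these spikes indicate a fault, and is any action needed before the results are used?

No, these spikes do not indicate a fault, and you can use the results as they are.

Because the channels are in series, the sample reaches one slightly before the other. Their bulk steps are therefore briefly out of register, and subtraction leaves a spike at each end of the injection. Report points well within the plateau are unaffected.

Average a few seconds of plateau at each concentration and fit the steady state affinity as planned. For tidier figures, you can align the injection starts between channels before subtraction, or omit about a second at each transition and note this in the legend. Matching the sample buffer more closely to the running buffer will shrink the spikes in future runs, but there is no need to repeat this one.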